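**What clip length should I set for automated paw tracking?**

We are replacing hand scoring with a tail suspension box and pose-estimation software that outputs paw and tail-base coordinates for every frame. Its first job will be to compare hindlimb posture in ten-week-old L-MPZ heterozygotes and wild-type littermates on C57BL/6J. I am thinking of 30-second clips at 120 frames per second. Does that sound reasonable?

Set it to six continuous minutes, even if you must lower the frame rate. These mutants tend to stay spread for a minute or two before gradually closing, whereas most wild types remain spread. However precise the tracking, your short clips would probably stop too soon.

Have the duration approved, and watch the box so you can stop for distress. Lock the landmarks and frame filters in advance, and keep genotypes hidden during processing. Calculate each mouse's mean hindlimb angle for 1–2 minutes and for 4–5 minutes, then compare groups in each window, treating the second as primary.

Coordinates cannot tell you why legs close. Impaired motor function is the probable reason, so corroborate with motor nerve conduction and a 20 rpm rotarod (three five-minute trials). Even deficits there cannot dismiss more passive hanging.

The gain over short clips is not directly proven, so also score angle and clasping in the first half minute. Shorten future recordings if either clearly separates the genotypes. If separation comes only later, leave the timer at six minutes.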